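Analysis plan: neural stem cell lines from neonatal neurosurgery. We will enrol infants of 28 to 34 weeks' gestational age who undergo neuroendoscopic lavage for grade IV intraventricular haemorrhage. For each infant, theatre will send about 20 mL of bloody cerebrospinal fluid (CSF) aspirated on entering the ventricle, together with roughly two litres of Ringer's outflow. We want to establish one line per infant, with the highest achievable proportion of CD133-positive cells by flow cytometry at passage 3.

The 20 mL aspirate is the only material taken before irrigation, so each line will come from it alone. The outflow is far larger, but its cultures can be expected to have less than half the CD133-positive proportion, even after three passages. Pooling would probably reduce purity.

We will spin the aspirate promptly at 370 × g for 10 minutes. Without removing red cells, we will plate the pellet on Matrigel in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF. Medium will be replaced at 24–48 hours, and later passages seeded at 12,000 cells/cm².

The primary outcome will be reported per infant. We anticipate around 60% CD133-positive cells, with wide variation, and no CD45. Because the evidence for this choice is limited, outflow will be grown in separate flasks and compared with the same infant's aspirate at passage 3. That comparison will address purity, and will not establish which source yields more cells overall.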